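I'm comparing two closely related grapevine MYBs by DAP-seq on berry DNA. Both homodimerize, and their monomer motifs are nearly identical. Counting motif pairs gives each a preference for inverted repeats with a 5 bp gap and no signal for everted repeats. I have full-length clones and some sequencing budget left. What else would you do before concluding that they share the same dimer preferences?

I would resolve the tightest spacings first. With a gap of about 0–1 bp, one half-site can depart so far from the monomer motif that pair counting never sees it. Either protein's most frequent dimeric site could therefore be missing from your comparison. Well-validated examples are scarce, but close paralogs can differ, so examine each separately.

Spend the budget on high-throughput SELEX with both full-length proteins and long random inserts. Derive matrices covering both halves from enriched seeds and their single-mismatch neighbors, letting each half take whatever form the reads support.

Next, scan each peak set and its shuffled counterpart at p = 0.00001 and take the ratio of hits. For any matrix with an unusual half, change that half's informative bases and repeat. You want a severalfold drop, since little change suggests that the ordinary half carries the signal.

Seek further support from improved precision–recall area over monomers alone, and from a gel shift with a single-site control. Then compare the proteins using both their conventional and their validated altered arrangements.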